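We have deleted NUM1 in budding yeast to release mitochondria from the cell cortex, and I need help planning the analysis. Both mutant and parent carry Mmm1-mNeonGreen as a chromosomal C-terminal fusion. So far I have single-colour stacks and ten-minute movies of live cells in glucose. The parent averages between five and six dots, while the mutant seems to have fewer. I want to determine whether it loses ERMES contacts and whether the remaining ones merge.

The most useful change is to switch reporter and make the mitochondria visible. Tagged at its C terminus, ER-anchored Mmm1 produces additional dots in approximately a quarter of cells. These have no associated mitochondrion and no detectable partner subunits. Your parent's reasonable average can easily hide them, and you cannot assume that they are equally common in the mutant. Any particular merger could also involve a dot that was never a contact.

First, build both strains with a C-terminal tag on chromosomal Mdm12, together with a matrix marker in another colour. Mdm34 would also work.

Second, acquire two-channel stacks from the top to the bottom of each cell at 0.2–0.3 µm intervals.

Third, inspect the separate slices and count dots lying on or against mitochondria. Exact overlap is unnecessary because the complex is outside the matrix. For a numerical threshold, measure how far dots containing two labelled subunits lie from the matrix signal.

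Fourth, wherever you continue using Mmm1, apply that threshold to each dot and preferably confirm a second subunit. List the excluded share of dots and the affected share of cells by genotype. The rough figures here are known only for W303, so your own values take priority. Your single-colour counts should be called Mmm1 foci.

Fifth, check mitochondrial association across every movie. Score fusion only when two dots are separate for one minute and then joined for one minute, with the event visible within one plane. Reverse this for fission, and require one minute of persistence for newcomers. Dots outlasting the movie give only minimum lifetimes.

Finally, compare mitochondrial shape, dot intensity and Mdm12 abundance. Without cortical anchoring, expect about half as many dots, with greater brightness and unchanged Mdm12 levels. A lower count alone therefore does not establish that tethers were lost.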